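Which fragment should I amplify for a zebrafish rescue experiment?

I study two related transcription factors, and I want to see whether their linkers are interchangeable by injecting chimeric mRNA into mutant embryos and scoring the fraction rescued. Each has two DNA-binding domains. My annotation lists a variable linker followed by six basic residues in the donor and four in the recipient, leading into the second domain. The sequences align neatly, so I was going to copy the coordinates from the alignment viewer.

Six basic residues against four is the detail to watch. If the viewer lines them up from the conserved domain without a gap, the donor's first two sit opposite recipient linker. Copy those coordinates and you lengthen the recipient's charged patch while replacing its linker. Poor rescue could then come from either change.

Edit the alignment so that the two patches start together and finish together, with two gap positions inside the recipient's. Amplify from just after the first domain's last structurally equivalent residue to just before the donor's six. Fuse that directly to the recipient's four. The translated product should contain those original four with no donor extension, whether or not the overall size is preserved.

If the edge of the patch is debatable, make both candidate fusions and inject them alongside wild type in the same clutch, checking that protein levels are similar. Only a deficit common to both belongs to the linker. This advice rests on limited work with mouse Oct4, so the effect in your fish could be quite different.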